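Why might a working enzyme attach sugar chains to only a small share of its target protein? In *E. coli* K-12, remnants of the host's own surface-sugar pathway can interfere, perhaps by competing for ingredients. A workhorse strain can thus make whatever is tested with it look less capable than it is.

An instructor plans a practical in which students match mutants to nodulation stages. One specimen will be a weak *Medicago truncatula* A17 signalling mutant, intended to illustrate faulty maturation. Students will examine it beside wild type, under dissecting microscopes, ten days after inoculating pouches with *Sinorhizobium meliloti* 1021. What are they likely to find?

Again, ability is being judged through one customary strain, whose shortcomings enter the result. The weakened gene corresponds to the enzyme, and 1021, a suboptimal partner for A17, to the interfering host. Students may find wild-type nodules but only primordia on the mutant, and diagnose an early defect. This is uncertain, since the effect is known from one allele and has no established mechanism.

The stage that a weak allele displays can depend on its rhizobium, even beside a normal control. Before writing the answer key, pilot both genotypes with 1021 and with highly compatible *S. medicae* WSM419 at equal density. Tally primordia, white nodules and pink nodules around days 4, 10 and 18, and label the specimen by the defects that both strains reveal.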